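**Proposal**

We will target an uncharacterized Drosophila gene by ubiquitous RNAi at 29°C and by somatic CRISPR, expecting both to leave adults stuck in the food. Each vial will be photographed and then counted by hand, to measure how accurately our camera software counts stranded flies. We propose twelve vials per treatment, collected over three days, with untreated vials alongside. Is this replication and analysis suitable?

**Review**

Two treatments converging on a common sign of ill health would normally give me pause, since separate faults can produce one appearance and seem to corroborate each other. RNAi and somatic CRISPR can both strand flies even when germline nulls move normally, so a claim that the gene is required would need a null.

That error needs an inference from phenotype to gene, however, and you are comparing a camera with a hand count. Your flies may well be stuck through side effects, but each remains a stuck fly for the software to find.

Go ahead with the twelve vials per treatment. Treat the vial as the replicate, keep the person counting blind to the software's answer, and report the mean difference between paired counts with its spread and confidence interval.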